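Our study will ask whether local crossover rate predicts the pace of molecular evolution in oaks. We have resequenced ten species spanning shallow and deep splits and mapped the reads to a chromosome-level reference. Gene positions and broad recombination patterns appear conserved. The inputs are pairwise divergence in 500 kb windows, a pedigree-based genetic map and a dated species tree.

We will regress each pair's divergence–recombination covariance on split time. Where divergence profiles bend upward terminally, we will repeat this within the chromosome's middle half, varying the boundary around the bend. Both fits will be primary results, since a small terminal excess can make the overall trend positive while the interior trend is negative.

An interior covariance falling further below zero will indicate slower substitution with higher recombination, compatible with purifying selection or mutation rate variation. Because previous findings are inconsistent, we will test for reversal on every chromosome.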